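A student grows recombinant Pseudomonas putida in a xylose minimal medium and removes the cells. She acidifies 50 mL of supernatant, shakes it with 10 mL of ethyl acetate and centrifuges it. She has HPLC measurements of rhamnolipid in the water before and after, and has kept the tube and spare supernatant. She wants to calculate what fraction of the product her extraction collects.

Begin with conservation of mass. The starting amount S ends up in the water (A), the organic solvent (O), or an interphase between them (I):

S = A + O + I.

Her measurements give removal, (S − A)/S, which equals O/S + I/S. Removal therefore matches recovery, O/S, only when I is negligible. She must assay the solvent too, obtaining each mass from concentration times measured volume. Using the added 10 mL would be wrong, because some dissolves in the water.

Now consider how pH affects each term. From strongly to mildly acidic conditions, A stays near zero, leaving O ≈ S − I. Maximizing recovery thus means minimizing the interphase, and re-extracting the water gains almost nothing. This layer, probably proteins and peptides, grows with either excessive or inadequate acid and can cost half the product or more.

She should therefore adjust fresh supernatant to pH 3.0, reversing any overshoot with NaOH before adding solvent. Trapping is inferred and the optimum approximate, so a persistent layer calls for comparing O/S in triplicate at pH 2, 3, 4 and 5.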